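Replica-exchange simulation is supposed to find a peptide's preferred shape by letting heated copies cross energy barriers. From today's reading, a ring can have barriers that even the hottest copy fails to cross, so run after run endorses the same wrong shape. It takes a changed protocol to expose this.

The other item concerned pairing brain regions with layers of a sound-processing network. The pairing holds across listeners, but shifts between a comparison that reweights the network's features and one that doesn't. My note on both is that a method's agreement with itself tells me little about its agreement with a reasonable alternative.

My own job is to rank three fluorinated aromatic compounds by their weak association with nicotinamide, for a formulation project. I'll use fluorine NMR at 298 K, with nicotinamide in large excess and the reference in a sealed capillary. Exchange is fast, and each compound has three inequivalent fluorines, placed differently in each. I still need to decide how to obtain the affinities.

Following one fluorine would commit me to a single view, like one sampler or one brain metric. Its fitting error could be tiny while its neighbour implied another order, and I'd recommend the wrong compound. Protons can behave this way in weak-binding titrations, without a settled explanation. For fluorines I only suspect it.

Peptide simulators can pool different protocols, but if I pool my signals I shouldn't give them equal weight. Signals with little movement or little curvature often give extreme Kd values and would distort an average.

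I'll first fit each fluorine alone and plot log Kd against its largest shift change. That should show whether the big, saturating responses agree. If so, each compound gets a shared Kd for ranking, accompanied by its individual values. If not, each fluorine gets its own apparent Kd. Then I'll rerank with one signal withheld at a time, label any reversal as probe-dependent, and check the leading pair by a method other than NMR.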